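A test that needs two things to go right cannot tell you which went wrong. One enzyme used in heparin analysis removes a fragment's end sugar only when that sugar lacks a certain sulfate. Many fragments without the sulfate resist anyway, some probably because the enzyme also has preferences about the neighboring sugar, and so are misassigned.

Similarly, a yeast assay reports DNA repair only if the mended gene then supports growth. Certain mutants carry a perfect repair yet fail to grow under selection, and nobody knows why. In each case, the property sought is present but goes unrecorded.

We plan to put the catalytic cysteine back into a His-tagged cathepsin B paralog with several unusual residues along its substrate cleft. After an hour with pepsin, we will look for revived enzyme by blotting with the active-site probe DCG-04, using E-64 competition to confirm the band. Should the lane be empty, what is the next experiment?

A band requires an enzyme that works and also accepts the probe, so an empty lane is as ambiguous as an uncut sugar or a bare selective plate. Reading it as inactivity could send us into needless further mutagenesis.

Restored paralogs can cleave substrates despite absent labeling and weak E-64 inhibition, though only one example supports this. Unlike a repaired gene, the product may not wait to be examined: it can rapidly destroy itself, which may contribute to failed labeling.

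Measure cleavage next. Treat mutant and unmutated parent with immobilized pepsin at room temperature for one, three, five and ten minutes. Stop with 10 µM pepstatin A, remove the beads, and immediately add 25 µM Z-Phe-Arg-AMC. Rescue means repeatable, concentration-dependent activity that appears with processing, with none from pepsin alone or the processed, surviving parent. Normal inhibition is not required.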